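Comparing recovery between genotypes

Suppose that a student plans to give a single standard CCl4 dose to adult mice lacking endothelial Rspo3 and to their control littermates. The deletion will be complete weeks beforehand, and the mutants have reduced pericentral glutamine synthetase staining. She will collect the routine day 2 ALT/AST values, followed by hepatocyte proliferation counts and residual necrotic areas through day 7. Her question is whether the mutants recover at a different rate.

A hasty verdict that these mice will have too little damage to repair would discard a sound experiment. That problem arises when endothelial Wls is removed before CCl4, which prevents detectable injury. It also arises in part with stellate cell depletion or stellate Rspo3 deletion, which lessen injury. Here the missing gene is Rspo3 in endothelium. Its loss affects glutamine synthetase but leaves both Cyp2e1 and acute CCl4 injury unchanged. The student should keep her schedule and compare the proliferation and necrosis time courses between genotypes in the ordinary way.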